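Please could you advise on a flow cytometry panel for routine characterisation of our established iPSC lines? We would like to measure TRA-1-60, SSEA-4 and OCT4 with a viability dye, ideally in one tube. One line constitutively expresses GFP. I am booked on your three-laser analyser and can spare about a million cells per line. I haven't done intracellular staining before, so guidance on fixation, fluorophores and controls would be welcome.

All four fit in one tube. Assuming the usual 405, 488 and 640 nm lasers, I would use a fixable violet viability dye, TRA-1-60 PE, SSEA-4 PE-Cy7 and OCT4 Alexa Fluor 647, leaving the FITC channel for GFP. Choose an antibody specific for OCT4A, and check the filters before ordering.

Make single cells with Accutase and use about 300,000 per tube. Stain with viability dye in protein-free PBS for 20 minutes, wash, then add surface antibodies for 30 minutes on ice. Wash, fix in 4% formaldehyde for 15 minutes, and permeabilise with 0.1% Triton X-100 for 10 minutes. Stain OCT4 for 45 minutes in PBS with 1% BSA, wash twice and filter. Avoid methanol, which damages PE and GFP. If OCT4 is weak, try a transcription factor buffer kit, although GFP may dim.

Compensate with beads for the antibodies, a live and heat-killed mixture for the dye, and otherwise unstained GFP cells, all fixed alike. Include unstained cells, an OCT4 fluorescence-minus-one control and, ideally, fibroblasts as an OCT4 and TRA-1-60 negative. Titrate the antibodies once, especially SSEA-4, which is very bright.

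Collect at least 10,000 live singlets, expecting good cultures to be roughly 90% positive or better for each marker. Fixed cells pellet loosely, so spin at 600 to 800 g and leave a little liquid behind.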